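The enzyme MboI can cut DNA well in fixed tissue sections of about ten micrometres, yet poorly in thick ones. A smaller nuclease manages thicker slices, so MboI possibly has trouble diffusing in. What I take from this reading is that a weak reaction may say more about the route than about the reactants.

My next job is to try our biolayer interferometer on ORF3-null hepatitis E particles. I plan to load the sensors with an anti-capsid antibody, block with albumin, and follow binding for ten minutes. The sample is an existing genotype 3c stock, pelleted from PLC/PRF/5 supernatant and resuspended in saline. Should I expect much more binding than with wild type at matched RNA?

Again I need a large protein to reach something that may be buried, and whatever it cannot reach will read as missing. For MboI, I have antibody; for DNA, capsid; for tissue, any membrane around the particle.

I would have guessed that losing ORF3 leaves the capsid bare. From PLC/PRF/5 cells it doesn't: the mutant comes out in near wild-type amounts, quasi-enveloped, and pelleting leaves that membrane on. I therefore suspect that both samples will bind weakly, and I might wrongly blame the antibody.

I can't slice a virion thinner, so I must dissolve the obstacle. Both stocks will get the treatment required before neutralization: 1% sodium deoxycholate for 2 hours at 37°C, then 50 kDa ultrafiltration. Since this instrument is a new application, I'll include mock-treated aliquots and processed virus-free medium. If membrane is limiting, binding should rise after stripping.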